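A microbiologist would naturally assume that yesterday's infections are still there to count today. With Anaplasma, they may not be. The compartments that mark infection in cultured cells begin to empty within a day, and the tally falls short unless release is stopped beforehand.

A microscopist might similarly expect a tightly binding protein to wait for the next exposure. But PP7 leaves its RNA within seconds in cells, for reasons still unknown, and infrequent imaging loses most encounters. These cases share a logic rather than a mechanism: the event ends before the observation.

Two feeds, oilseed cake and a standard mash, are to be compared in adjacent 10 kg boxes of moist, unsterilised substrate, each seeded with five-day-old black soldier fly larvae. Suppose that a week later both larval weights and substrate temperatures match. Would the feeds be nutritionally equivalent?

Again, one late look cannot exclude an episode that has already ended. A cooled box is like an emptied compartment. Overheating might have held back a superior feed, or gentle warming helped an inferior one, making unequal diets appear equal.

Equivalence doesn't follow, because feeds generate heat at different stages and can stand over 20 °C apart before finishing together. A peak can't be preserved for harvest, so it must be caught as it happens. Take core temperatures in all boxes at least daily from the start. If the traces differ, claim only similar performance from each feed together with the conditions it produced.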